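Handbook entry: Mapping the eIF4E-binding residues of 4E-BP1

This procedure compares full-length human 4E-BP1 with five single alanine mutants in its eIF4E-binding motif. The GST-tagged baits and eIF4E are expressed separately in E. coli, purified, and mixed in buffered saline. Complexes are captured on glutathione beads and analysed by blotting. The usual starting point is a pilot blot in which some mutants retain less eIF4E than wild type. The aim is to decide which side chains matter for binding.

A weak band arises when less eIF4E binds the bait or more dissociates during washing. In mammalian cells, that can happen indirectly: phosphorylation inhibits 4E-BP1 binding, so a substitution that increased it could imitate a lost contact. Cell experiments therefore call for measuring phosphorylation and testing each mutant with the inhibitory sites intact and unphosphorylatable.

Here, both proteins are purified from E. coli, which lacks the kinases that regulate 4E-BP1, and the mixture contains no kinase or ATP. The bait is unphosphorylated, so a second background would add nothing. Use the ordinary alanine scan.

1. Prepare wild type and the five single mutants in parallel. Matching the handling keeps preparation differences from looking like mutation effects.
2. Inspect each protein on a stained gel and spin out aggregates before measuring its concentration. Truncated or aggregated bait can load onto beads yet bind poorly.
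3. Load equal amounts of bait, and include GST alone. This control shows how much eIF4E sticks to the tag and resin.
4. Add the same concentration of eIF4E to each tube, choosing one below saturation for wild type. Excess partner can conceal a moderate loss of affinity.
5. Wash all samples for the same time in the same volume, because complexes continue to dissociate during washes.
6. Detect bait and eIF4E within the linear range. Subtract the GST background, divide eIF4E by recovered bait, and express the ratio relative to wild type. This corrects for uneven bead recovery.
7. Repeat with independent protein preparations, and titrate eIF4E against the weak binders. A single concentration cannot distinguish reduced affinity from complete loss.
8. Report residues whose substitution reproducibly lowers the ratio as important for binding. Use structural evidence before claiming a direct contact, because a substitution can also disturb the conformation that the motif adopts when bound.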